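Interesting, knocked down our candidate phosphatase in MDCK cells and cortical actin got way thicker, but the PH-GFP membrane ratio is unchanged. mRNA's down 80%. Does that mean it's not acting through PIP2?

No, PIP2 is still a good candidate. Assuming it's PH-PLCδ1, that probe is already mostly membrane-bound at rest, so it reports increases poorly. A whole-membrane ratio could also hide a local apical change.

I'd repeat with a lower-affinity sensor such as Tubby R332H in dim cells, scoring apical and lateral membranes separately. Overexpress PIP5K as a positive control. If that doesn't move your ratio either, the negative result tells you little.

The more decisive test is rescue with knockdown-resistant wild-type versus catalytically dead phosphatase. If only wild type rescues, activity matters, and reversal by a modest dose of an unrelated membrane-targeted 5-phosphatase would implicate PIP2. If both rescue, think scaffolding. If neither does, suspect an off-target effect and try a second knockdown sequence.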